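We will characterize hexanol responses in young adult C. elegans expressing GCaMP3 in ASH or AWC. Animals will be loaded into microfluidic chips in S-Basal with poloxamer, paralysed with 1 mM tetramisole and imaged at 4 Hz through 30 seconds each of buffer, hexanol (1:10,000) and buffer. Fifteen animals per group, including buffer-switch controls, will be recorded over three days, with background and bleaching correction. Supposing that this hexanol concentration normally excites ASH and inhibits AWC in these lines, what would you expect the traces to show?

GCaMP3 brightens as intracellular calcium rises, so excitation should appear as an increase in fluorescence and inhibition as a decrease. ASH typically responds to the arrival of a stimulus. AWC is active in buffer, is suppressed by odour and rebounds when the odour is withdrawn. These changes unfold over seconds, so imaging at 4 Hz through 30-second periods will resolve them.

One might wonder whether the tetramisole or poloxamer would distort these responses. To change the answer, either would have to disrupt sensory transduction or keep most of the hexanol from reaching the nose. Tetramisole paralyses mainly by activating nicotinic receptors on body-wall muscle, whereas these neurons detect chemicals through their own ciliary signalling pathways, and 1 mM is a routine concentration for imaging them. Poloxamer is a mild nonionic surfactant, and at the low levels used in chips it should sequester little of a small alcohol that is well within its water solubility, at roughly 0.8 mM, and continuously replenished. Both additives are also present before the stimulus and in the controls, so neither is a plausible source of a signal timed to hexanol. The buffer switches account for any response to flow or illumination, and fifteen animals per group is reasonable for establishing the response shapes.

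The ASH traces should therefore rise within a few seconds of hexanol onset, peak, probably adapt partly during the exposure, and return towards baseline after removal. The AWC traces should fall below baseline at onset, usually by a modest amount because resting GCaMP3 fluorescence is dim, and stay low during exposure. On the return to buffer, AWC should show a sharp overshoot that decays over tens of seconds, while the buffer-switch controls should remain comparatively flat in both lines.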